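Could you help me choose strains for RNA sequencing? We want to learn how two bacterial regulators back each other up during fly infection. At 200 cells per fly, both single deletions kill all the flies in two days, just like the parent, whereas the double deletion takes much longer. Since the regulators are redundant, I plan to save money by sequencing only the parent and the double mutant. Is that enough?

Check the redundancy before you drop the single mutants. Your dose kills every fly, so each single deletion could have a real defect and still overwhelm the host. Two modest defects might become visible only when combined, producing your pattern without either regulator backing up the other.

First inject the parent at about 70, 20 and 7 cells, adjusting until roughly one fly in ten or twenty survives. Then test all four strains at that level and at triple it, with over 50 flies per group. Score for at least four days, since smaller inocula kill later. Verify matching doses on plates, repeat from fresh cultures, and use a log-rank test against the same day's parent at each dose, examining both timing and final survival.

If either single mutant is attenuated, the other regulator does not fully cover its loss. Include that strain in the sequencing and, ideally, complement it. If both still match the parent when some flies survive, your cheaper design has better support, at least for infection by injection.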